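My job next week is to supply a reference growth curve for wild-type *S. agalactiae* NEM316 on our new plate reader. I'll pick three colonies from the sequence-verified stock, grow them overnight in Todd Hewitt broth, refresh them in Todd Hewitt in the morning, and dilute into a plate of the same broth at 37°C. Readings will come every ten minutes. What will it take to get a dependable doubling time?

A hurried fit across the entire curve would overestimate the doubling time by mixing lag and stationary phase with exponential growth. Choosing the window is the main job here.

I also count three consecutive cultures, which reminds me that NEM316 can change genetically over that span. Mutants of the fatty acid regulator FabT are enriched when it is passaged in a defined glucose and pyruvate medium. That enrichment depends on the medium and isn't seen over the same number of passages in Todd Hewitt. My overnight, refresher and plate all use Todd Hewitt, starting from a verified stock, so the ordinary preparation stands and needs no added genotyping.

I'll refresh to an OD600 of around 0.4, dilute to around 0.05, and include wells of sterile broth as blanks. After subtracting the blank, I'll plot log2(OD) against time and fit only the linear portion. The reciprocal of that slope is the doubling time. I'll average wells within each colony, then hand over the three estimates along with their lag times.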